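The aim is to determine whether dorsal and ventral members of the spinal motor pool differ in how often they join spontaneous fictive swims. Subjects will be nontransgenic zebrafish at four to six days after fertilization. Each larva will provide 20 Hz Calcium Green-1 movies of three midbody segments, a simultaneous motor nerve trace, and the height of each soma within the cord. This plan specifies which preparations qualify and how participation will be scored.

AM dye placed on intact muscle preferentially labels motor neurons, apparently by entering their peripheral axons. Preparations will therefore qualify only if skin alone was removed, bilaterally and under anesthesia, and the muscle then spent one full hour in 50 µg/mL Calcium Green-1 AM, away from light, before washing. Exposing nerves or cord is unnecessary and could damage axons or add interneurons to the sample. Briefer loading could leave somata too faint to score.

We anticipate labeling a large majority of the local pool, with minimal sensory or other off-target signal. Because this expectation has only sparse support from a proxy dye, we will load Rhod-2 AM identically in a GFP motor neuron line. We will report the share of GFP cells with dye and the share of dyed cells without GFP.

Participation will mean a background-corrected rise above 10% of the mean of ten resting frames, with that cutoff checked against noise between swims. Silent cells will be retained. Each cell's participation rate will be related to soma height within each larva.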